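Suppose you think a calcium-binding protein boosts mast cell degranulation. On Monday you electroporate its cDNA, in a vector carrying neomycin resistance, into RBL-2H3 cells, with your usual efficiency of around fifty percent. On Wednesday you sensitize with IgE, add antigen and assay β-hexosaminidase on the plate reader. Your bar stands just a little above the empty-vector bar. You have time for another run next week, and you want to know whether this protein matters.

Add G418 at 0.6 mg/ml from hour 24 to hour 48, to the empty-vector cells as well. Then wash away the dead cells and assay equal numbers of living ones. Why? Half your cells lack the construct but still secrete, which halves the difference you see. You associate selection with weeks of work, yet one day can take you to nearly nine positive cells in ten and expose an effect you could scarcely detect. This rests on one laboratory's experience, so check the enrichment yourself with EGFP and a flow cytometer.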